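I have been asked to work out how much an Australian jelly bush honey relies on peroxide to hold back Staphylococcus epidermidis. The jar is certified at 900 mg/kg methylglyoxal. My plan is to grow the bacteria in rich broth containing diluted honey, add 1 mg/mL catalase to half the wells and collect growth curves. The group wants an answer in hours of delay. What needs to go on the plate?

I need wells containing methylglyoxal (MGO) without honey. Catalase at this dose usually removes part of the delay caused by reagent MGO, so calling its entire effect "peroxide" could give peroxide too much credit. A catalase-only well has no MGO delay to shorten and would miss this. The rescue is known in rich broth with standard laboratory bacteria, and I should check for it with my S. epidermidis.

I will dilute the honey from 1 to 32% w/v. Each 1% supplies 9 mg/L MGO, so the matching reagent series runs from 9 to 288 mg/L. Both series get replicates with and without catalase, alongside untreated, catalase-only and sugar-only controls. I will inoculate at 1,000 CFU/mL, read at 595 nm hourly for 24 hours and compare times to 10% of maximal absorbance, using doses that postpone growth but still permit it.

If catalase leaves the MGO delay alone, I have nothing to subtract. If it shortens it beyond replicate scatter, I will try a range. The top is the hours removed from the honey's delay. The bottom is that figure minus the hours removed from the matching MGO delay, never below zero. This is unvalidated, and assumes that delays add and that reagent MGO acts like the MGO in my jar. Whether the rescue occurs inside real honey remains open.

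Why would catalase do this? The protein might bind MGO, though that explanation is untested. It might instead clear peroxide that arrives with the MGO stock or forms during culture. My controls cannot distinguish these, but the range allows for either, so the main plan stands. The cause matters for one optional step: finding the least catalase that clears added peroxide from my honey broth and repeating the check should help only if binding contributes.

I will run both series and report any MGO rescue beside the honey result, calling the uncorrected peroxide figure an upper estimate.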